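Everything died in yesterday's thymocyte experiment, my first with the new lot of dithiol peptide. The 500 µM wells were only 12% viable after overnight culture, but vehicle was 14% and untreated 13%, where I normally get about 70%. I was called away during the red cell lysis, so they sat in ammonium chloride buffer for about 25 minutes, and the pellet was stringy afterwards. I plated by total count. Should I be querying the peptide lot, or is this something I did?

It was almost certainly the long lysis. Untreated cells died equally, so this run says nothing about the peptide. The stringy pellet was DNA from ruptured cells, and a total count hid the damage.

For the repeat:

- Skip lysis, since a clean thymus has few red cells. If it's bloody, lyse for one to two minutes, then add ten volumes of cold medium with serum.
- Spin at 300 g for five minutes, resuspend gently and strain.
- Plate by live count, looking for over 90% viability.
- Run the old lot alongside, if you have any.

Query the new lot only if controls recover and its wells don't. If a healthy prep still dies untreated, check the medium, serum and incubator CO2.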